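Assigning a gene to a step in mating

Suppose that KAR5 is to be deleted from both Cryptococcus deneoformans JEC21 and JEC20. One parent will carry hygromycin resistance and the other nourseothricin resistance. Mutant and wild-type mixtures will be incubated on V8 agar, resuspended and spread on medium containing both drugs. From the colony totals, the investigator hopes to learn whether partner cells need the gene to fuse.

A double-resistant colony appears only when cells pair, fuse and yield a product that grows under selection. A loss at any of these stages lowers the count. In this cross, loss of KAR5 from both parents reduces colonies to roughly a third, although tube-joined cells fuse at about the normal frequency. Loss of PRM1 from both also gives few colonies, but through a true membrane fusion defect.

To tell these apart, label one parent with Nop1-GFP and start mutant and wild-type crosses together on V8. After 24 hours, inspect about 100 pairs joined by a conjugation tube in each cross, and calculate:

Fusion fraction = pairs with signal in both cells / joined pairs inspected.

The cause of the KAR5 colony deficit is not established. Products with unfused nuclei may arrest or die, or fewer pairs may form in the first place. The gap between the two assays is therefore no measure of survival.

Describe low counts as reduced colony yield, and reserve "fusion defect" for crosses whose fusion fraction also drops.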